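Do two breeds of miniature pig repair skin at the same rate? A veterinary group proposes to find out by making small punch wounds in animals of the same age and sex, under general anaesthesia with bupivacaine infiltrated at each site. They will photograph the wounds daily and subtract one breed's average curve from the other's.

Each photograph records an opening shaped by both the animal's biology and its treatment. Write the fraction still open as R(t) = area(t)/area(0) = H(t) + D(t), where H is the course without bupivacaine and D is the drug's contribution. Subtracting breed 2 from breed 1 gives:

R₁ − R₂ = (H₁ − H₂) + (D₁ − D₂).

Equal doses do not guarantee equal D terms. If the faster healer is held back more, the brackets offset each other, however many photographs are taken.

In mice, wound-site bupivacaine slows closure for about five days without shifting the closing date, and it can hide a genotype difference. For pigs, assume that this is possible.

The direct solution is to make both D terms zero. Inject sterile 0.9% saline instead, with general anaesthesia and identical pain relief chosen with the veterinarian.

Results vary from lab to lab, so estimate D by randomising animals of one breed to drug or saline. A positive early D is what the mouse pattern predicts. Whatever its value, compare breeds using concurrent, blindly scored saline wounds, integrating R over days 0–5 separately from the full course.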